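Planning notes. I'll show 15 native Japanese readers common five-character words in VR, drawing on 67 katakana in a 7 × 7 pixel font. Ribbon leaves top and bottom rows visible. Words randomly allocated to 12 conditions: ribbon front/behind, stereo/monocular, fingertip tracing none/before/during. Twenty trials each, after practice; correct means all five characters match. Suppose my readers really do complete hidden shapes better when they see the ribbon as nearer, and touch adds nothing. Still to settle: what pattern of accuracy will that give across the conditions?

I need to work out when my readers will actually see the ribbon as nearer. With stereo and the ribbon in front, disparity lets them treat the missing strokes as continuing behind it. With the ribbon behind, the same fragments should look cut off. Monocularly, that distinction disappears, provided I remove the same pixels and don't reveal depth through size, shadows or head-movement parallax.

Could the mask leave some katakana impossible to identify? Several may share their top and bottom rows, and completion cannot recover a distinguishing stroke that is wholly hidden. Requiring five matches sounds punishing, since independent recognition at 80% per character gives only about 33% per word. But these are common words read by native readers, so recognizable characters will constrain ambiguous ones. Random allocation also spreads difficult words across conditions, lowering accuracy and perhaps shrinking the benefit without favouring any condition. To erase it, nearly all words would have to be either hopeless or obvious regardless of completion. That seems unlikely, and my practice trials would reveal a floor or ceiling.

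So I expect the three stereo, front-ribbon conditions to be highest and about equal. The other nine should be lower and broadly similar, with no monocular front/behind difference, although stereo-behind could dip a little if it actively discourages completion. Tracing before or during reading should match no tracing throughout. That gives a depth-by-viewing interaction with no effects involving tracing, and even the best conditions will probably stay well short of perfect.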